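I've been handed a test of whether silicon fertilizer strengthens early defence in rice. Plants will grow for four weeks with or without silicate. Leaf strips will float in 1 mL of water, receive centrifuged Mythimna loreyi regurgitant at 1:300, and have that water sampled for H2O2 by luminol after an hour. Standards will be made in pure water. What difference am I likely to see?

The standards and samples won't be in the same liquid, as only the samples carry a barely processed secretion. Stray constituents of such fluids can smother a detection reaction without the calibration showing anything amiss. I remember that a sugar polymer from diatoms can go undetected by enzymes until it is purified from the medium, possibly because other polymers inhibit them.

For me, the regurgitant is that medium. It suppresses luminol light even at 1:500, and we would use more. Both groups could look flat, and I might dismiss silicon without ever having seen either burst.

Diluting would cost me stimulus, and heat probably wouldn't help, so I'll dialyze the supernatant overnight in 3.5 kDa tubing against cold water. I'll verify that the retained material lets me recover a 2 µM H2O2 addition, then use it at 1:100, corrected for swelling. I'll also extend the sampling, reading both fertilizer groups and their water controls before treatment and after one, three and five hours.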